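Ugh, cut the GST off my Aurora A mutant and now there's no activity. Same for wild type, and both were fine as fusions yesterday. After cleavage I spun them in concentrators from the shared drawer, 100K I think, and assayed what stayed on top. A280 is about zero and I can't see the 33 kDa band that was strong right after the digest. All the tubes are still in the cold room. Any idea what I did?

Your kinase most likely went through the membrane and is sitting in the flow-through, so don't throw out any tubes. A 100K cutoff is far too large to hold a 33 kDa protein reliably. That explains why the band, A280 and activity vanished together for both proteins, and after a day in the cold there's a good chance that they're still active.

Here is how I'd get them back:

1. Read the cutoff on the concentrators, and put the liquid from the bottom tubes on ice.
2. Run each flow-through on a gel beside its retentate and any leftover digest. A 33 kDa band settles it. A Bradford gives a quicker hint, and is safer than A280 if your buffer contains ATP.
3. Concentrate each flow-through in its own new 10K unit, rinsed with buffer. A 30K is too close to your protein's size. Spin at 4 °C for 5 to 10 minutes at a time, mixing gently in between so that protein doesn't aggregate at the membrane.
4. If you haven't removed the free GST, pass the sample over glutathione resin, after exchanging out any glutathione.
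5. Measure the concentration and assay both proteins, ideally beside uncut fusion at the same molarity. Snap freeze the rest in small aliquots with 10% glycerol and 1 mM DTT.

If the flow-through is empty, or the units turn out to be 10K, the protein probably precipitated or stuck to the membrane after losing its tag. Rinse the membrane gently with 100 to 200 µL of buffer containing 300 mM NaCl, then with SDS sample buffer, and run both rinses. Protein that appears only in the SDS rinse means a fresh digest. For that, keep 200 to 300 mM NaCl and 10% glycerol present, and cleave on the resin in a small volume so that you barely need to concentrate.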